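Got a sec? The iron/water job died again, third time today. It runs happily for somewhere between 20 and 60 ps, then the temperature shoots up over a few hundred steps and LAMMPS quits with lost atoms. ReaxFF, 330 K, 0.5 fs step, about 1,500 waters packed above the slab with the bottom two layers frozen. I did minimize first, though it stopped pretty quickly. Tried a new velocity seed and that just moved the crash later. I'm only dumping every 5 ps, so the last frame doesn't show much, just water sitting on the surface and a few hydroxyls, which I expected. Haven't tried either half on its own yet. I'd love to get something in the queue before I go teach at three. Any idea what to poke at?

My first bet is the timestep, since 0.5 fs is marginal for ReaxFF once protons start hopping. Queue it at 0.25 fs with 25 fs thermostat damping and charge equilibration every step at 1e-6 tolerance. Thermostat only the mobile atoms, and compute temperature from them too. Save restarts every picosecond and dump positions, charges and forces every 20 steps. If you have a restart from before the crash, begin there.

Next most likely is a charge runaway or a hole in the parameters at short Fe/O/H distances. After class, find the first atoms to heat up. Charges ballooning beforehand or QEq convergence warnings implicate the charge solve, so try raising maxiter if it isn't converging. Converged but absurd charges, or the same pair collapsing repeatedly, call for another file trained on iron/water reactions.

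Third, check whether trouble starts at the frozen layers. With periodic z, water can reach the slab's underside and react with atoms that can't move, which a reflecting wall above the water prevents. The short minimization is less suspicious, because bad overlaps usually blow up immediately.

If there's queue space, add water-only and slab-only jobs, plus the full system at 0.1 fs. If that last one fails the same way, change parameters. Don't ignore the lost atoms, and get well past 60 ps before trusting the fix.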